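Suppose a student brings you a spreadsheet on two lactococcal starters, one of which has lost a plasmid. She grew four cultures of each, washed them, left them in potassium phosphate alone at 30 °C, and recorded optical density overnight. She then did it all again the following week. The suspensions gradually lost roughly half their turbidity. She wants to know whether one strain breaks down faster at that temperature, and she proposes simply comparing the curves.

Should we send her back to the bench? Recall the two ways such an experiment can conceal a difference. Adding Triton X-100 makes the membranes of both strains leaky, which can make unlike strains behave alike. Leaving it out at 30 °C often gives so little lysis that the curves have no room to separate. In either case, we would run both 30 and 37 °C with and without detergent, paying most attention to plain buffer at 37 °C.

Now look at what she has. Her buffer contained only phosphate, and about half the turbidity disappeared. There was no detergent to mask anything, and there is plenty of lysis to compare. Her plan is right.

She should subtract the blank, divide each reading by its starting value, take that fraction away from one, and multiply by a hundred. Then she compares percentage lysis at matched times, treating each culture as one replicate. A gap that stands clear of the scatter in both weeks supports a difference in that buffer, although cheese would need its own test.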